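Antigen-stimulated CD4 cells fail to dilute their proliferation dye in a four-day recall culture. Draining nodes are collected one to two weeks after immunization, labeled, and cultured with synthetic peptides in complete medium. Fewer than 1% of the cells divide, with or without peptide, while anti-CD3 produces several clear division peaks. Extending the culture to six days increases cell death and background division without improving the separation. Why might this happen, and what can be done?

The likeliest cause is too few specific cells, through low frequency or weak priming. Anti-CD3 shows that the cells can divide, but bypasses antigen presentation. Run an overnight IL-2 or IFN-gamma ELISpot with about 500,000 node cells per well, comparing peptides, whole immunogen and medium. Spots with peptide mean the dye assay is too insensitive, so switch readouts.

A response only to whole immunogen suggests the wrong peptides or too little of them. Titrate fresh stocks from 1 to 20 µg/ml, then try overlapping peptides. If you immunized with whole bacteria, even a correct peptide may have too few responders. Try priming with the peptides to expand them, then recall separately with peptide and killed bacteria to check natural processing.

If neither peptide nor immunogen gives spots, reimmunize with a stronger adjuvant, include a known control epitope, and harvest at days 8 to 10. Purified CD4s also need added presenting cells.

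For further dye experiments, stay at four days and use about 1 µM CFSE, since heavy labeling suppresses weak responses.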